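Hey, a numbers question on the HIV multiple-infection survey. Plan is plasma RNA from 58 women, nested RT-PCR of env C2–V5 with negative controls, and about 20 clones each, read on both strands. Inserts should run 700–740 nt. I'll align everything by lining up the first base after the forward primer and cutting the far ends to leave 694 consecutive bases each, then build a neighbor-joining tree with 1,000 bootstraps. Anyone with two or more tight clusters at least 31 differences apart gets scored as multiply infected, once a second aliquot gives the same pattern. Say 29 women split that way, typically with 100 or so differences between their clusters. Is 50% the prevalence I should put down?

Lining sequences up at one end and trimming them to equal length works for genes that vary almost entirely by substitution, because each column then holds the same ancestral position. Env C2–V5 lacks that property. V4 and V5 commonly gain and lose codons within a single infection, and the expected 700–740 nt range itself signals length variation. Trimming to 694 bases leaves everything after an internal insertion or deletion out of register.

Shifted sequences mismatch at roughly 70–75% of positions. One three-base deletion only about 45 bases from the trimmed end can therefore meet the 31-difference threshold, and one about 140 bases from the end can produce 100 differences. V4 and V5 lie in the last few hundred bases, just where such counts would arise. Clones from one infection would sort by length variant into tight, widely separated clusters. Bootstrapping would support them because one event is counted as many, and a second aliquot would reproduce them because the length variants are real.

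Independent strains can also differ by 100 bases, about 14%, so some women may truly be multiply infected, but these counts cannot identify them. Contamination could add a foreign cluster too, although clean negative controls and agreement between aliquots make it a much weaker explanation for 29 cases.

The 50% figure should not be reported, as it is probably a substantial overestimate. The existing sequences need a codon-aware alignment with gaps, masking of ambiguous V4 and V5 stretches, and recalculated distances. A new tree should include all 58 women and local reference strains. Multiple infection is supported when a woman's clusters remain about as divergent as unlinked infections and fall in separate lineages, without nearly matching another participant's virus. Many of the 29 splits will probably collapse, and only those surviving should be divided by 58.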